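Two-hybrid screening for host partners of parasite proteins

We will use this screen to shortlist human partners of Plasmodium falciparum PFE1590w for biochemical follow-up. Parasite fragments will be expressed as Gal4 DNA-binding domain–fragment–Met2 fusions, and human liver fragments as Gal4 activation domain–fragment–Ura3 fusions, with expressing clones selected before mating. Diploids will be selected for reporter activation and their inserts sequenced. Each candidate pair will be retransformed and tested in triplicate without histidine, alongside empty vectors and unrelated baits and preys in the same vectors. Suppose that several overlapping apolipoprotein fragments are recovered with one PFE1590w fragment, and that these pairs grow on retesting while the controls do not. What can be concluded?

The Met2 tag is a substantial potential binding surface, at roughly 55 kDa against perhaps 10 to 20 kDa for a parasite fragment. However, the unrelated baits carry the same tag and have been selected for expression. If apolipoproteins bound Met2, those pairs should also grow. To hide such binding, every control bait would have to be much less abundant or mask the tag, which is unlikely. A binding surface formed jointly by the fragment and Met2 remains possible, but nothing here points to one. The unrelated preys similarly argue against binding to Ura3 or activation by the bait alone.

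Library abundance also deserves consideration. Apolipoproteins make up very roughly a percent or more of liver messages, so a million diploids could include some ten thousand such clones, and repeated recovery alone is modest evidence. Their amphipathic helices can also be sticky. Yet abundance gives no advantage in a pairwise retest, and general stickiness should produce growth with unrelated baits. Overlapping fragments further indicate a shared binding region.

The result therefore supports a reproducible, selective two-hybrid interaction between this PFE1590w fragment and the apolipoprotein region common to the recovered clones. Growth is a threshold readout and gives no affinity, nor does it establish binding during infection. The apolipoproteins belong on the shortlist, and the planned biochemical work can test binding without Met2, ideally using full-length, lipid-associated apolipoprotein.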